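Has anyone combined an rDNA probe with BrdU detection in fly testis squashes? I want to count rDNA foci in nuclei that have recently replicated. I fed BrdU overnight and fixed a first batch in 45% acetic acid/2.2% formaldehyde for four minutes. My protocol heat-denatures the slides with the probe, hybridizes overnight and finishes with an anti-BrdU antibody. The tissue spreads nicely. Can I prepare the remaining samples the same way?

Most people would stay with the standard squash fixative, and that is the right choice here.

That fixative becomes a concern in chromosome orientation FISH (CO-FISH), where the chromosomes are never denatured. There, the BrdU-containing strand is nicked with Hoechst and UV and digested with exonuclease III, and probes should bind only to the strand left behind. Even brief exposure to 45% acetic acid can give BrdU-independent signal in that assay, probably by creating extra breaks for the enzyme. Those squashes call for 13% acetic acid/4% formaldehyde.

You heat-denature your slides, so both strands are meant to be available to the probe. Your BrdU only identifies nuclei that replicated, and your counts do not depend on selective strand removal.

Fix the rest as before, squash, freeze, remove the coverslips and dehydrate. Then denature, hybridize and stain as planned. Include testes from flies given no BrdU to check antibody background, and expect normal rDNA signal in them. Count foci in BrdU-positive nuclei using the same imaging settings and criteria throughout.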